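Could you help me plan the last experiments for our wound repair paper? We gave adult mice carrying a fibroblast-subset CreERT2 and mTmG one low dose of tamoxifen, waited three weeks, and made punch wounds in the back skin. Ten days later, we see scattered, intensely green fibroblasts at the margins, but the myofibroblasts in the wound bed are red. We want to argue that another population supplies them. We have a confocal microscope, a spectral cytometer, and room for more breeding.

Repeat the trace with a second reporter alongside mTmG before arguing for another source. One low dose may recombine only a small part of your subset, and that part can differ more than tenfold between Rosa26 reporters. If relatively few founders populate the wound bed, all of them could have escaped labeling. The intensity of the margin cells says nothing about how many were missed.

1. Cross driver heterozygotes to R26R-EYFP/mTmG mice. Give driver-positive littermates with either reporter the same dose by weight, and keep your washout and wounding schedule. This comparison matters most.
2. Dissociate matched skin samples and measure labeled cells as a fraction of live cells. Divide the EYFP value by the mTmG value within each litter, and repeat over several litters.
3. If breeding allows, test mice carrying both alleles, which removes dosing differences between animals. Your spectral instrument can separate GFP from YFP with single-color controls.
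4. Stain thick wound sections with anti-GFP to lift the weak EYFP signal. Use single-reporter animals, since the antibody binds both proteins. Search the entire bed for isolated clusters.
5. For each reporter, divide labeled myofibroblasts, identified by smooth muscle actin and position away from vessel walls, by all labeled cells.
6. Verify any such cells with an independent marker, and check which cells express the driver at dosing. Wound some tamoxifen-free mice as well, to exclude leak during repair.

I cannot promise that EYFP will be the more efficient one. Its advantage rests on little evidence, from embryonic lung, and step 2 will tell you what holds in skin.

If labeled myofibroblasts appear, their fraction of all myofibroblasts is a lower bound on your subset's contribution. If you must submit first, say that none were detected but that limited recombination prevents you from excluding them as descendants.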